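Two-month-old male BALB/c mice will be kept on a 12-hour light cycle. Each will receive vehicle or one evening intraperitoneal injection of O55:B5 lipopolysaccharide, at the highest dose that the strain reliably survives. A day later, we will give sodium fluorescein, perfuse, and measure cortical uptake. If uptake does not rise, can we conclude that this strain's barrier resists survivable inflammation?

Comments: The draft treats the largest tolerable single exposure as the most effective one. Yet toxicity can cap a single exposure before the desired effect appears, while a different schedule might still reach it.

In C57BL/6 males, one evening dose can give little leak at 3 mg/kg and deaths at 5 mg/kg, whereas two daily doses of 2 mg/kg can give consistent, survivable leak. The cause is unknown and laboratories' results vary, so for BALB/c this is only a suspicion. Still, you could credit the strain with resistance that belongs to the schedule. Check as follows.

1. In a small pilot, give 2 mg/kg an hour after lights-off on two consecutive days, starting lower if your strain's tolerance requires it.
2. Include time-matched vehicle controls, and C57BL/6 males as a reference.
3. Follow weight and humane endpoints, and measure fluorescein uptake 24 hours after the second dose.
4. If the BALB/c mice survive and show leak, drop the resistance claim and adopt the repeated lower dose.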